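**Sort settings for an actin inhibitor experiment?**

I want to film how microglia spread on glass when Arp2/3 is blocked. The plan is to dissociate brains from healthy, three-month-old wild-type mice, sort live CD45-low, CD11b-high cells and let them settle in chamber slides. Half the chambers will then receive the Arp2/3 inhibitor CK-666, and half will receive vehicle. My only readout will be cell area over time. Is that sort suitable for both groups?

Your inhibitor goes on after the sort, so every cell will pass through the instrument with working Arp2/3. Trouble with this gate arises in adult mice whose microglia have lacked the complex since development, through Cx3cr1-Cre deletion of Arpc4. Those brains contain an additional CD45-low population with so little CD11b that it gets discarded.

Your donors are normal adults, and nothing added to a chamber later can change which cells were collected. Use the CD45-low, CD11b-high gate, divide each mouse's cells between drug and vehicle, and start filming.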